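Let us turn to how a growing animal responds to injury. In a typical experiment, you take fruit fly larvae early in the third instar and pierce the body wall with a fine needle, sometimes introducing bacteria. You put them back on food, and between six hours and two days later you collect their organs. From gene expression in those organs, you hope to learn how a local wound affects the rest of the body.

Make that puncture under mineral oil, and leave the larvae in the oil, on ice, for ten minutes before they go back to food. If you want infection, coat them with bacteria beforehand. Give your controls the same oil and chilling. You might naturally reach for PBS, but these animals are under pressure, and in buffer their gut and fat body regularly burst out. Don't expect steady hands or a sharper needle to solve that. The case for oil comes from practical experience without measured rates, so first count protruding organs and overnight survivors yourself.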